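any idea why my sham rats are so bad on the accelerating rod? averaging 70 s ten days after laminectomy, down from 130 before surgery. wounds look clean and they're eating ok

My best bet is lingering back soreness and stiffness. A laminectomy cuts and retracts the muscles a rat uses to balance on the rod, and these heal more slowly than skin. Rats can eat normally and still perform poorly at ten days, usually improving by three to four weeks. Look for a hunched posture or flinching on gentle palpation beside the incision.

Next is loss of practice, especially if this was their first session since surgery, or they've learned that dropping off ends the trial. Give them three trials a day for two or three days, 10 to 15 minutes apart, using the baseline settings (typically 4 to 40 rpm over five minutes). Put deliberate jumpers straight back on. A quick return towards 130 s points to practice, whereas soreness improves more gradually.

The one to rule out is mild cord damage from the laminectomy itself, through rongeur pressure, drill heat or a haematoma. Look at the individual scores first, because two or three very poor rats suggest injury, while a uniform drop suggests soreness, practice or a changed setup. Then do an open-field BBB. Shams should be at 21 by now, and toe drags, paw rotation or extra ladder slips would make me check those cords histologically and review the technique. Also confirm that the ramp, rod, handler and time of day match baseline.

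If they seem sore, ask your vet about a short course of an NSAID such as meloxicam, commonly 1 mg/kg daily. Improvement would support pain as the cause, but treat the injured groups equally or try it in animals outside the study, as it can affect outcomes.

If gait is normal, keep testing weekly and compare injured rats with shams at the same time point, since this surgical effect is what shams are there to capture. For the next cohort, train to a stable plateau, add a refresher before the first postoperative test, and include a few unoperated rats.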